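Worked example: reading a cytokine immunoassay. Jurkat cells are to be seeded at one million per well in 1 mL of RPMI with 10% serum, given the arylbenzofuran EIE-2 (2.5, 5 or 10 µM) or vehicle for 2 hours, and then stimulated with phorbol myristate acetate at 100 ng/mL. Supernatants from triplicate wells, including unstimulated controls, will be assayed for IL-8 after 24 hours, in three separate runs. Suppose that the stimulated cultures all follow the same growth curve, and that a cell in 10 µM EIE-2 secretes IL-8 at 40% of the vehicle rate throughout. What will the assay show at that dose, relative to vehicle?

Let's write the IL-8 in a well as secretion per cell multiplied by cell number, summed over 24 hours and divided by the 1 mL volume. A compound that killed cells or slowed their growth would lower that total and look anti-inflammatory. Here, though, the stimulated cultures share one growth curve, so cell number cancels from our ratio. Even if phorbol ester arrests growth or crowding slows it, both groups are affected alike.

Could something run out and let the treated wells catch up? We start at one million cells per mL and reach roughly two million at most, which this medium can support for a day. Secreted IL-8 is fairly stable, and Jurkat cells should remove little of it. We have also specified the 40% rate throughout, so a response that peaks and fades keeps the same ratio.

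That leaves the assay's range. As a rough estimate, we might collect hundreds of picograms to a few nanograms per mL, against a typical top standard of one or two nanograms per mL. Saturation would compress the difference, but ordinary dilution onto the standard curve deals with that. Anything secreted during the two-hour pretreatment should be tiny beside a day of stimulated output.

We should therefore see about 40% of the vehicle IL-8 concentration at 10 µM EIE-2, a reduction of about 60%. If vehicle wells gave 1,000 pg/mL, for example, treated wells would give about 400 pg/mL, reflecting lower secretion per cell.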